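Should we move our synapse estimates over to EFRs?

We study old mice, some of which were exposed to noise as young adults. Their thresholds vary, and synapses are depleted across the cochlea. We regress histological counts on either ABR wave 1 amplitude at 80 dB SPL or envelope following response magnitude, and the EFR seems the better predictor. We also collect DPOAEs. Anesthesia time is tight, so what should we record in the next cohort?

Try wave 1 at 60 dB SPL before giving up on the ABR. The EFR's lead may come entirely from the loud tone you compared it with.

People pick 80 to limit the influence of outer hair cell damage. With diffuse loss like yours, though, 60 generally predicts better despite uneven thresholds. Expect errors near two synapses per inner hair cell, about half a synapse smaller than at 80 and on a par with the best EFR. Spread of excitation at high levels may be part of the reason, but that is unresolved.

Here is how I would proceed.

1. Give 60 dB SPL first claim on recording time. Make sure your most impaired mice have a measurable peak, and collect more sweeps before resorting to a louder tone.
2. Spend any spare minutes on 70 and 80, analyzing each by itself. Collapsing them into a growth slope is unlikely to help.
3. Fit count = b0 + b1 × amplitude + b2 × DPOAE, with all measures matched in frequency. Either DPOAE threshold or its level at L2 = 40 dB SPL will do. You can drop that covariate for wave 1, but EFRs need it, especially sinusoidal ones.
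4. Should you keep an EFR, modulate rectangularly at 1000 Hz, with 100% depth and a 25% duty cycle, at 70 dB SPL. Add the amplitudes at 1, 2, 3, 4, and 5 kHz and take 20 log10 of the total, without normalizing to the noise floor. It will add only a small fraction of a synapse in accuracy to the 60 dB ABR.
5. Judge the models by root-mean-square error under repeated ten-fold cross-validation. Keep each animal in one fold, and pick levels using training data only. Insist on beating intercept-only and DPOAE-only models, then plot residuals against threshold, frequency, and noise history.

That last check matters because this advice rests on a single strain at 16 and 32 kHz. It does not cover focal damage shortly after noise. Also, hair cells and synapses decline together, so the better predictor is not necessarily more specific to synapses.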